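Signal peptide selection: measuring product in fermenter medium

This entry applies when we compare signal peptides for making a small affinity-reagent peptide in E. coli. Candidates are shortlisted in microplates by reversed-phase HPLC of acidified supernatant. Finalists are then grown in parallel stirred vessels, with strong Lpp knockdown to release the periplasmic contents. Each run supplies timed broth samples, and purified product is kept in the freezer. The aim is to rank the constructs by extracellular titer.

Rank the finalists by gel until HPLC has been validated on their fermenter samples. These cultures can shed outer membrane vesicles that probably enclose product, and acid treatment may then lose almost all of it.

1. Pellet the cells and save untreated supernatant at each time point. Do not acidify, filter or ultracentrifuge it, because product may leave with the vesicles.
2. Heat aliquots in SDS sample buffer. This is the essential step, because detergent dissolves membranes.
3. Run several dilutions on a 10–20% Tricine gel, which resolves small peptides. Put a purified dilution series on every gel, since staining varies, and include preinduction supernatant to identify overlapping host bands.
4. Stain with Coomassie and measure only intact product within the standards' linear range. Fragments inflate the result, and saturation distorts it.
5. Calculate g/L as band micrograms divided by microliters of original supernatant loaded. For titer per liter of broth, multiply by the liquid volume fraction, since cells occupy space.
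6. Assay the same early, middle and late samples by HPLC. Switch to it for its better precision only if all agree within replicate error. Spikes are no substitute because they contain free peptide, and microplate samples can assay correctly when fermenter samples fail.
7. If the band is clear but the peak is weak, report the gel value. Resolve doubts about identity by immunoblot or mass spectrometry.
8. Investigate disagreement by blotting for OmpA against a control without knockdown and measuring extracellular DNA to gauge lysis. High OmpA with little lysis points to vesicles, which electron microscopy can confirm.
9. Revalidate after changing medium, scale or knockdown strength, because recovery may change. Check other extractions against the gel too, as urea may not open vesicles.

This precaution rests on one fusion peptide in one host, and enclosure is inferred, so step 6 decides whether it applies. Gel titers may exceed purification yields.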